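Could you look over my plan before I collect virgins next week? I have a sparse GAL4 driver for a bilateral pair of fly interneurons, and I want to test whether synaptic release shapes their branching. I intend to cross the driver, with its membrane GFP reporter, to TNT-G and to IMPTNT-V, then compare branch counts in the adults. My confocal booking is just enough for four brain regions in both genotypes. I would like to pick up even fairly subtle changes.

The most valuable change is to add a cross that gives you driver and GFP with no toxin construct. IMPTNT-V can have a small branching effect of its own, possibly through remaining activity. As your only reference, it could mask the subtle changes you want to find. Here is how I would proceed.

1. Raise all three genotypes together in a common background. Pay for the extra imaging by dropping from four regions to two, one dendritic and one presynaptic. Do keep IMPTNT-V, since it controls for expressing the transgene.

2. Use single-cell labelling if the two arbors overlap. Score the regions separately, because toxin can add dendritic branches while removing terminal ones.

3. Take each region's mean for GFP alone (R), IMPTNT-V (I) and TNT-G (T). Put confidence intervals on T − R for the overall change, I − R for the control's contribution, and T − I for the further effect of active toxin. Your current plan yields only the last. If the control moved a fifth as far as the toxin, you would see four fifths of the overall change.

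4. Look at I − R first, having decided beforehand what size of shift matters. The control counts as neutral only when its interval excludes shifts of that size. If I is intermediate, T − I may be an underestimate. If I and T are equally displaced, either residual activity or a nonspecific effect could be responsible.

5. Compare GFP intensity among the genotypes, as faint cells seem to have fewer fine branches.

6. Repeat with Kir2.1 before saying that lost activity caused a change. The toxin interferes with vesicle trafficking and might hinder axon growth directly. Dominant-negative Shibire has the same drawback.

The control's effect is documented only thinly, in one kind of neuron, and there is no correction you can borrow. For a dramatic phenotype your two crosses could suffice, but for your purpose I would set up all three.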